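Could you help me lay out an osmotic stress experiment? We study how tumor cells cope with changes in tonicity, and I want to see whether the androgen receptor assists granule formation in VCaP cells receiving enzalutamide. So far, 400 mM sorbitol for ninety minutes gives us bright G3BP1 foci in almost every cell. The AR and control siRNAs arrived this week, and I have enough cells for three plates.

Spend the first plate finding a much gentler challenge, because a saturating one will probably conceal AR's help. With arsenite, enzalutamide lets an otherwise ineffective 20 µM induce granules, while doses over about 100 µM erase the knockdown effect. Sensitization extends to mild osmotic stress, but you must establish the sorbitol window yourself.

After 24 hours of 10 µM enzalutamide or vehicle, expose control-siRNA cells for an hour to a sorbitol dilution series that includes zero. Use the weakest concentration that gives distinct foci with enzalutamide, provided that each treatment separately gives only background.

On plate two, compare AR and control siRNA under that pairing at 30, 60 and 75 minutes. This timing is borrowed from arsenite in one line, so let your controls guide adjustments. Look for an early lag followed by recovery, which ninety minutes could miss, and call it a delay.

Use plate three for an independent siRNA, granule protein blots, and an mRNA-sparing degrader to distinguish transcript from protein. Reserve 400 mM for showing that both groups can respond.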